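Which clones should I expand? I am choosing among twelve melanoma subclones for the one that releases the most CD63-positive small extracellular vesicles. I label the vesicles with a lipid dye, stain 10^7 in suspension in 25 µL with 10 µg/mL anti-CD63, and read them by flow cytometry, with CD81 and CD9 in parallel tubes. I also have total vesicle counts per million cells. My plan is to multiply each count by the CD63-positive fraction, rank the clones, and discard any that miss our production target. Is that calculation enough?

Best answer: The usual approach is to accept that fraction because antibody greatly outnumbers epitopes, or because a titration looks flat. Neither proves complete labeling. At your concentration and input, 25 µL can give about a quarter of the CD63 percentage that 100 µL gives, and doubling the antibody concentration may not help. CD81 and CD9 can be unaffected, so they offer no warning. Your yields would inherit the whole error, and you cannot assume it is equal across clones.

Before discarding anything, do the following.

1. Restain 10^7 vesicles for CD63 at 10 µg/mL in both 25 and 100 µL. This comparison matters most. Start CD81 at 5 µg/mL and CD9 at 2.5 µg/mL, each in 25 µL. Mix for 45 minutes in the dark at room temperature.
2. For each antibody, cross 2.5–20 µg/mL with 2.5 × 10^6 to 10^7 vesicles at both volumes. Gate against an isotype at every concentration, since background can climb with dose.
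3. Remove free antibody with a 300 kDa filter. Avoid fixing before staining, which can lower apparent CD63 and raise CD9.
4. Trigger on the lipid dye, keep aborts below 5%, and confirm that counts scale with dilution. Positives should vanish with detergent and be rare in antibody-only tubes.
5. Take the cheapest condition where extra antibody, extra volume and fewer vesicles all fail to increase the percentage. Ignore a steady fluorescence intensity, which can hide a changing percentage.
6. If cost matters, reduce vesicles and volume together, and verify agreement with the larger reaction.

Then remeasure the clones and do your multiplication. These starting values rest on one melanoma line and one antibody per marker, so check your own reagents and recheck your finalists. Even 100 µL may leave some CD63 unlabeled, as larger volumes and overnight staining remain untested.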